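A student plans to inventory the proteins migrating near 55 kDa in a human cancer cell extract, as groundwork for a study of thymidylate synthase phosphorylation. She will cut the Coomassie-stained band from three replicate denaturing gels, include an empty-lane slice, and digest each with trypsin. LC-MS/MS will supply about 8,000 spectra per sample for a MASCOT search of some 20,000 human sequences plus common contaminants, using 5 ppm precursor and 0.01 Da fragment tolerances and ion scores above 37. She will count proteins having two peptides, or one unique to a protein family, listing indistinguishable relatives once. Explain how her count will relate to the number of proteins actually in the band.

A Coomassie band from a whole-cell extract looks like one species, but it usually contains hundreds of proteins of similar mobility and very different abundance. Her count can gain from false identifications and lose through missed ones.

Could 8,000 spectra searched against 20,000 sequences generate many chance identifications, especially when one peptide can suffice? A 5 ppm window leaves only roughly tens to hundreds of candidate peptides per spectrum in an ordinary tryptic search. A wrong candidate must then match several fragments within 0.01 Da to score above 37, which is a demanding threshold for so narrow a search. A few false single-peptide entries may survive, but they would barely change a list likely to run to a hundred or more. The empty-lane slice and contaminant sequences let her remove keratins and trypsin.

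The losses are much larger. Peptides from abundant proteins such as tubulins take up many of the spectra, while scarce proteins are never selected for fragmentation or give spectra too weak to pass. Some peptides extract or ionize poorly, and listing indistinguishable relatives once reduces the total further. Three replicates will recover some proteins missed by chance, but not those consistently below the detection limit.

Her count will therefore be an underestimate. Nearly everything listed will really be in the band, but the band will contain more proteins than she counts.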